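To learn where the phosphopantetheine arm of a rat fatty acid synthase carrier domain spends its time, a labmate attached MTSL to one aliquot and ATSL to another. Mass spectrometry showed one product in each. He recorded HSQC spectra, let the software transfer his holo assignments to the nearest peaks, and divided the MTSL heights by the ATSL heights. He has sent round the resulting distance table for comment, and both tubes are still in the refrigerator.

The table should wait until he has made a reference from the MTSL tube itself. ATSL can hold a normally mobile arm in two long-lived states, probably docked on the surface, which doubles peaks near the label. Mass spectrometry cannot distinguish conformers, and nearest-peak assignment would silently select one component. That would inflate the affected ratios about twofold and overstate their distances.

After confirming that the stored sample is unchanged, he should complete its paramagnetic measurements, including amide proton R₂. He should then add ascorbic acid in fivefold excess from a 200 mM stock and allow two hours at 25 °C. This changes the label by one hydrogen atom, whereas DTT or TCEP would remove it. When the pH is verified and peak recovery has levelled off, he can remeasure and obtain Γ₂ = R₂(paramagnetic) − R₂(reduced).

ATSL is not known to misbehave on every carrier, as the evidence is slight. He can check his own by overlaying each reference on holo, counting peaks by eye and discarding any reference that shows pairs.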